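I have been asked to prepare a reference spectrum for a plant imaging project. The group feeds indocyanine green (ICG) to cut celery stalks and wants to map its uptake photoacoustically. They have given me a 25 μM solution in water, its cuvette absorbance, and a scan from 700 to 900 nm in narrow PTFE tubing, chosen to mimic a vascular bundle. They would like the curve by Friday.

Exporting the tube average would be quick, but it might describe dye stuck to plastic. Aqueous ICG adsorbs to PTFE and seems to aggregate there, which moves the peak roughly 20 nm redward and evens out its two bands. Celery contains no PTFE, and dividing by pulse energy cannot undo this.

I need a rescan with identical, similarly lit tubes of dye, water, copper sulfate and nickel sulfate, with the absorbers matched in peak absorbance and measured in cuvettes. I'll look at the cross-sections first. An ICG ring beside solid sulfate discs implicates the wall, while rings in all three suggest bandwidth or reconstruction.

Then I'll average each whole tube, wall included, subtract background, and multiply by copper's absorbance divided by copper's signal at each wavelength. If nickel recovers its cuvette shape while the ICG is ringed and shifted, I won't hand that curve over.

The size of the shift is too thinly supported to subtract. I'll try another tube material and accept it only if the image fills in and the spectrum matches the cuvette.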